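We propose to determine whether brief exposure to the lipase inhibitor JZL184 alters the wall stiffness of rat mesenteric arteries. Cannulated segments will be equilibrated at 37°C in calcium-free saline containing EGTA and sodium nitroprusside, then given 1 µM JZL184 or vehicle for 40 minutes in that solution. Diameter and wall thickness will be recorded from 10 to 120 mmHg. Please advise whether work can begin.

I considered whether the drug might shift your readout through a process you aren't studying, since such shifts are easily misassigned. Bafilomycin, for instance, is meant to stop lysosomal digestion but can also trap proteins upstream, probably by hindering their exit from the Golgi.

JZL184 above 300 nM reportedly relaxes phenylephrine-contracted mesenteric arteries by an unexplained route. That is why tests of relaxation to the lipid 2-AG should use just 300 nM for 40 minutes. In your experiment, such widening could resemble a softer wall.

It requires active tone, however, and your calcium-free solution has already abolished that. A fully relaxed vessel has no contraction to lose. Begin as written, with 1 µM, and compare the passive stress–strain curves in the ordinary way.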